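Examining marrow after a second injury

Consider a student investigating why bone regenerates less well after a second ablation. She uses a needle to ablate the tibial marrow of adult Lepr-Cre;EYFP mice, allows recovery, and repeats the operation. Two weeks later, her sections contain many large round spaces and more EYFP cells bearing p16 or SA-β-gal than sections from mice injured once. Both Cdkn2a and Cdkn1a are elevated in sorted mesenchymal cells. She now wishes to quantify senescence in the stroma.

A lineage label records ancestry, so the student must first learn what her labeled cells have become. The round spaces suggest adipocytes, which develop from stroma after repeated injury and continue to express EYFP. Each has a nucleus pressed into a sliver of cytoplasm, much like a stromal cell lying against a lipid droplet. In this setting, such cells are likely to account for most of the staining, and counting EYFP cells as one population would credit their signal to stroma.

Her transcript measurements cannot decide the issue. Few mature adipocytes survive dissociation and sorting, so the mixed population in the tube differs from the population on the slide.

The decisive step is to stain each senescence marker together with perilipin, which outlines adipocyte lipid droplets, and LepR antibody, which indicates current stromal identity. Consecutive sections will serve when channels are scarce. She should follow every positive nucleus through a z-stack to its cell, and then place all EYFP cells in three groups: adipocytes, LepR-positive stroma lacking perilipin, and others.

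For each mouse, she counts the cells in each group (N) and those bearing the marker (P) per unit of marrow area. Two quantities follow:

Share = P / (sum of P over all three groups)

Rate = P / N

The share identifies the main carrier of the signal. Comparing N and the rate with controls explains the increase. More adipocytes at a constant rate reflect changed composition, whereas increased stromal senescence requires at least an elevated stromal rate. Males and females are examined separately, as females can accumulate more adipocytes and positive cells. Ideally, a separate p16-creER reporter cohort receives tamoxifen two days before harvest and is stained for perilipin and LepR as confirmation.

If fat cells dominate, she can report increased senescence-associated markers predominantly in Lepr-lineage adipocytes. That pattern has a narrow evidence base, so her own counts must establish it. It would leave open whether some stroma is senescent, whether the adipocytes are functionally so, and whether they hinder healing. Poor regeneration calls for its own colony formation and osteogenesis assays, since unstained stroma may still be defective.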